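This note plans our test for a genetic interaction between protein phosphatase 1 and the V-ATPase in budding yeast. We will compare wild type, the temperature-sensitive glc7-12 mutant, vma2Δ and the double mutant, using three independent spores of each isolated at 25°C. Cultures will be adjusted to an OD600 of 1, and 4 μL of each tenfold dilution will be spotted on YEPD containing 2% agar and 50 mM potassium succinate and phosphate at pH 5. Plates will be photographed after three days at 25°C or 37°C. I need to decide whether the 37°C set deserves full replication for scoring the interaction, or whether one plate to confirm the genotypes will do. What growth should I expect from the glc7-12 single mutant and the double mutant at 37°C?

The obvious prediction is that glc7-12 fails at 37°C and that the double mutant fails with it, leaving no interaction to score. That holds only if 37°C is restrictive on these particular plates. Temperature sensitivity depends on the medium as well as the allele, and nothing stated establishes it on YEPD buffered to pH 5.

Several possible complications can be set aside. Isolation at 25°C limits selection for suppressors of heat sensitivity, and three independent spores should expose segregating modifiers. Tenfold dilutions distinguish real colony formation from a few residual divisions in a dense spot. The acidic medium supports vma2Δ, and its single-mutant control will reveal any heat sensitivity of its own.

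The effect of the medium on glc7-12 cannot be dismissed in the same way. The buffer lowers external pH and adds potassium, while Glc7 influences ion homeostasis and cell wall integrity as well as mitosis. The added solute is far below that used for osmotic rescue with 1 M sorbitol, but acidity and potassium can alter membrane potential, cytosolic pH and stress signalling independently of osmotic support. There is therefore a real risk that the medium chosen to support vma2Δ also relieves the glc7-12 defect.

If so, 37°C could be the most informative condition. At 25°C, Glc7 function may be sufficient to hide an interaction, whereas a weakened but growing single mutant at 37°C would allow a much sicker double mutant to stand out. Even if the single mutant fails completely, growth of the double would indicate suppression. One plate would establish neither result, and replication costs only a few more plates from the same dilutions.

The 37°C set should therefore be fully replicated with all three spores, scoring the double against both single mutants. The one precaution is to spot the same dilutions on ordinary unbuffered YEPD at both temperatures, so that confirmation of glc7-12 does not depend on the buffered medium. Little or no glc7-12 growth is expected there at 37°C, with high confidence. At pH 5, the tentative expectation is impaired but possibly substantial growth of glc7-12, with the double mutant growing worse or not at all.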